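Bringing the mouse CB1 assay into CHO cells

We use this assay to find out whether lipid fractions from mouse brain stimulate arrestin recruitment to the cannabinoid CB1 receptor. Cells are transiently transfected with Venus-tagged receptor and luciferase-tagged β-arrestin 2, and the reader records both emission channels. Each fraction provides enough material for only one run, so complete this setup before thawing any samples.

1. Fix arrestin plasmid at 100 ng per well of a six-well plate. Constant donor makes transfections comparable, so verify it by luminescence.

2. Screen 0, 1, 3, 10, 30, 100, 300 and 1,000 ng of CB1 plasmid, topping up with empty vector. This is the critical step. CB1 has constitutive activity, and the customary receptor excess could tie up arrestin in resting cells, making active fractions score as blanks. A short series might never escape saturation.

3. Treat separate wells from each transfection with vehicle, saturating CP55,940 or the inverse agonist rimonabant. The agonist reveals how much recruitment remains possible, and rimonabant reveals recruitment already under way.

4. Calculate acceptor/donor ratios. Subtract the zero-receptor value from vehicle to obtain the baseline, and vehicle from each drug to obtain its response. A raised baseline, weak stimulation and clear suppression together call for less receptor.

5. Test fractions at the dose giving the strongest repeatable stimulation, because weak activity is easiest to detect there. This approach rests on tagged P2Y1 in HEK293T cells, so no CB1 optimum can be assumed.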